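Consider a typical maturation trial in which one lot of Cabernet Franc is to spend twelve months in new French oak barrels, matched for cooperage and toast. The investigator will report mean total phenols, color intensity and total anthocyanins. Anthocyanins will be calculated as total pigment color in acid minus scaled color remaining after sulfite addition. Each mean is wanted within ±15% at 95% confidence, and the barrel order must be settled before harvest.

Give each measure its own between-barrel coefficient of variation (CV), then solve n = (t × CV/15)², with n − 1 degrees of freedom. Phenols and color, near 3%, need three or four barrels. Anthocyanins calculated by subtraction can reach 30–50% despite matching, requiring roughly 18–46. Before ordering so many or abandoning anthocyanins, pilot liquid chromatography or the pH-differential assay, which can give 3–10% in other wines. Because the evidence is limited and the difference unexplained, compare the assays on the same year-old barrels and order according to those CVs.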